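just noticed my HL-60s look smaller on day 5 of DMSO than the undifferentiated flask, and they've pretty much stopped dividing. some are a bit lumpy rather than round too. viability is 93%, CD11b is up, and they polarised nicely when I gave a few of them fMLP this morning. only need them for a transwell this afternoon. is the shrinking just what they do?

Yes, HL-60s normally shrink and stop dividing as they become neutrophil-like in DMSO, and the lumpy ones are probably just polarising spontaneously. With 93% viability, raised CD11b and a good fMLP response, they sound ready for this afternoon.

Use 3 or 5 µm pores, wash out the DMSO, and try 10 nM fMLP below for one to two hours, alongside a well without attractant. If you use an automated counter, check that its size gate includes the smaller cells.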